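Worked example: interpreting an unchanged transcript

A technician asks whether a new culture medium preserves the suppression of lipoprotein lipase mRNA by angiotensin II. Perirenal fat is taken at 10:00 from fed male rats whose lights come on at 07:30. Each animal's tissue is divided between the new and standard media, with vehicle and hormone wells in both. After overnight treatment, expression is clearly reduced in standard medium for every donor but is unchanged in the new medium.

Missing suppression can originate with the donor. Fat obtained around lights-on or after fasting may contain too little phospholipase C β4 to respond, which is why six hours after lights-on is a sensible default. Here, however, tissue from the same dissections responded in standard medium, so it was responsive when collected. The ordinary paired analysis applies. For each rat and medium, subtract reference Ct from target Ct, then subtract the vehicle value from the treated value. Compare these ΔΔCt values between media with a paired test, and attribute a clear difference to the medium.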